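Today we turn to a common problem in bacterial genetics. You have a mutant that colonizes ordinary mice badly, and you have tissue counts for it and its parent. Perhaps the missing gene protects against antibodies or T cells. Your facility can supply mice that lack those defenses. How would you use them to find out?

You are probably tempted to keep the inoculum, switch the mice, and declare immune evasion if the counts even out. But an easy host given plenty of bacteria may fill up with either strain. That ceiling is our best guess at the mechanism, and the evidence is narrow, so check in your own system.

Try both strains in the deficient mice at your customary dose and at a tenth of it, or lower still. Look for a dose where the parent takes reliably, is easy to measure, and outstrips the mutant. Then repeat with about ten new mice per group, adding a complemented strain, and publish every dose you tried.

If the gap holds, the gene does something beyond countering adaptive immunity. To ask how much immunity adds, give both kinds of mice identical doses and test whether the log burden gap differs between hosts.

When should you believe in immune dependence? Believe it when the strains stay equivalent near the parent's infectious threshold, and the defect in ordinary mice appears as adaptive responses develop.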